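When only textbook-looking cases are admitted, real ones go missing while the survivors still give tidy results. Biophysicists time molecular motors by watching attached beads turn. Keeping only beads that draw clear circles excludes many real rotors with blob-like tracks and can lower the estimated speed, although the kinetic curve fits well. Checking what was kept says little about what was refused.

Exercise.

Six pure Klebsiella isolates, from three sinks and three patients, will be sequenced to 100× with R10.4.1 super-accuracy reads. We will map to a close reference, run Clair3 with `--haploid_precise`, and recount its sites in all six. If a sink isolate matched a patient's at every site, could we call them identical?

Solution. The sites correspond to the beads, a homozygous label to the clear circle, and the clean recount to the reassuring fit. For unexplained reasons, Clair3 calls some well-supported SNPs heterozygous, and the option removes them. A SNP unique to the sink isolate could therefore vanish, so identity is unproven.

Letting every heterozygous call through creates more errors than it repairs. Obtain a second candidate list with PACU, filter each list separately, starting near an allele frequency of 0.8, and recount their union in all six isolates. Write N wherever either strand lacks a clear majority. If the grouping remains borderline, compare polished assemblies.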